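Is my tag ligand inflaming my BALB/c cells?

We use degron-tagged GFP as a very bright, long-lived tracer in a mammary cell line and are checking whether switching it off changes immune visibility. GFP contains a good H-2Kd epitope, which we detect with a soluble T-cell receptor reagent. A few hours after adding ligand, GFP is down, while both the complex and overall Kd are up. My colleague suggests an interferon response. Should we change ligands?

Those readings alone do not implicate the ligand. Destroying that much GFP releases many Kd-binding peptides. Because class I needs peptide for export and stability, and suitable peptides may be in short supply, one protein could lift the whole Kd signal.

Two comparisons will help you decide. Give ligand and vehicle to GFP-free parental cells, and stain all samples specifically for an allotype that does not bind the epitope, such as Dd. Include untagged GFP cells, which should not respond, and follow everything from 30 minutes to a day.

If parental class I rises, you do have an antigen-independent drug effect. If Kd alone rises, exclusively with tagged GFP, peptide supply is the better explanation, and another effective degrader would probably do the same. If Dd also rises only in the tagged line, consider further epitopes or consequences of target loss.

Quantify the degrader-dependent percentage as 100 × (1 − vehicle/treated), using complex fluorescence minus stained parental background. Do not correct for Kd, which would erase real induction. Published support involves a different allotype and is narrow, so rely on your controls.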